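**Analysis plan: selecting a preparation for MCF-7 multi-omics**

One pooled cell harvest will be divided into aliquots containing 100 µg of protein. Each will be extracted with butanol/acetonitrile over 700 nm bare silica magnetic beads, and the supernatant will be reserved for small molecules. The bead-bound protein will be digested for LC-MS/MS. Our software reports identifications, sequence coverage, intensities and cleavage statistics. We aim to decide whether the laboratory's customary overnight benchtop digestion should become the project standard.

A quick ranking by missed cleavages could select the preparation that finds the fewest proteins. Overnight room-temperature digestion of these aggregates can release thoroughly cut peptides while forfeiting a fifth or more of attainable identifications. Unreleased protein never enters the cleavage statistic.

**Conditions.** Four aliquots will receive standard trypsin at 1:50 enzyme:protein for 14 hours at 23 °C. Four will receive heat-stable rapid trypsin at 1:10 for 40 minutes, and four at 1:25 for 60 minutes. Both rapid conditions will use 60 °C, 1,000 rpm and 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.

**Outcomes.** Protein and peptide identifications, sequence coverage and coefficients of variation will determine the ranking. Missed cleavages will be secondary.

**Decision.** We expect to adopt a rapid condition, and will take the lower enzyme dose if its deficit lies within replicate scatter.

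**Limits.** Prior evidence is slight, which is why we are checking locally. Several factors change together, so we will not attribute any difference to incubation time alone.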